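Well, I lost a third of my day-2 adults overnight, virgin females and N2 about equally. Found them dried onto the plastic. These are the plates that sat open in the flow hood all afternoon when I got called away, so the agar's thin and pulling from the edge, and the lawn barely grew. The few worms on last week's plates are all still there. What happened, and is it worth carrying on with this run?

The plates dried out in the hood. Shrunken, saltier agar with little food drives worms to wander, and they desiccate once they climb the plastic. Equal losses in both groups, with none on last week's plates, point to the plates rather than mate searching by the females.

If this is a lifespan or another aging measurement, I would restart, since you are only two days into adulthood. The survivors have been dehydrated and underfed, both of which can alter lifespan, and you may have selected for less active animals. If they are hard to replace, move them to good plates today and keep them as a pilot. Censor the dried worms rather than scoring them as deaths, and don't pool this run with the others.

Discard the rest of that batch, as wetting the agar won't reliably restore it. Pour about 10 mL per 60 mm plate and let the plates dry with their lids on for a day or two, or for 20 to 30 minutes open in the hood with a timer. Seed a central lawn clear of the walls, let it grow for a day or two, and store them inverted in a sealed box at 4°C. If your virgins are fog-2, start about 2.5 times the number you need for a lifespan, because over half can be lost to vulval rupture even on good plates. This varies between labs, so check the rate in your own animals.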